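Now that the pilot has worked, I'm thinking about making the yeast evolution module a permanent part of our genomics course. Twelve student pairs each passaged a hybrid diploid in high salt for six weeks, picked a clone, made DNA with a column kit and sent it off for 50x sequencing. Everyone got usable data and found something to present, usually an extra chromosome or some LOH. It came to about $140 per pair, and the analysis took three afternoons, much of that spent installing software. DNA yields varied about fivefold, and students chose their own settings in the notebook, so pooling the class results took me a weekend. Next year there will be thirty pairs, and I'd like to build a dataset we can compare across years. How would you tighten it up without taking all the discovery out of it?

Standardize everything up to the variant calls, and leave the interpretation to students.

1. Sequence the ancestor and freeze enough aliquots for years. Fix the salt concentration, dilution and transfer count, and include no-salt controls.
2. Extract from equal cell amounts, quantify by Qubit and normalize. Variable yield is harmless above the provider's minimum.
3. Keep 50x, budgeting $4,200 plus 15% for controls and repeats.
4. Use a hosted JupyterHub with pinned software, or Galaxy if you lack IT support.
5. Run one locked pipeline for the class dataset, then let pairs explore settings in their own copies. Count only LOH tracts with at least ten SNPs, since shorter ones can be genotyping errors. Calibrate that provisional cutoff once by sequencing complete tetrads from a few clones (true LOH segregates 4:0).
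6. Require one metadata form, and archive clones and raw reads for reanalysis.

Spend the recovered afternoons having each pair predict what their mutation does and test their clone against the ancestor.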